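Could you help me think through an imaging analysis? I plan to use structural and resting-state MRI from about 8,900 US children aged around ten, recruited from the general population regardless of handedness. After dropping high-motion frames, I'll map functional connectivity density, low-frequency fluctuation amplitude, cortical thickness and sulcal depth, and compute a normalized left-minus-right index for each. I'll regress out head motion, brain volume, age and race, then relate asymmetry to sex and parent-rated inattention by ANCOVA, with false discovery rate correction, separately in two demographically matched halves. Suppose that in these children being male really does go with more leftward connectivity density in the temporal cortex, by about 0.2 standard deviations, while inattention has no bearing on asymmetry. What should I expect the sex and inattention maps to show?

Your sample includes left- and mixed-handed children, who are somewhat more common among boys and among inattentive children, so handedness could leak into both comparisons. The leak, however, is the difference in prevalence multiplied by the effect of handedness. Roughly, a five-percentage-point imbalance and a generous 0.4 standard deviation effect would shift a group mean by 0.02 standard deviations. That is a tenth of your sex effect and below the sampling error in either half, so pooling is fine.

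With about 4,450 children per half, evenly split by sex, the standard error of the difference is about 0.03 standard deviations. A 0.2 difference gives a t of roughly 6 to 7, or nearer 5 if adjusting for brain volume absorbs some of it.

Expect the sex map to show more leftward temporal connectivity density in boys, surviving false discovery rate correction in both halves, although the sexes will overlap heavily. The inattention maps should be essentially empty for all four measures, with any stray cluster unlikely to replicate.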